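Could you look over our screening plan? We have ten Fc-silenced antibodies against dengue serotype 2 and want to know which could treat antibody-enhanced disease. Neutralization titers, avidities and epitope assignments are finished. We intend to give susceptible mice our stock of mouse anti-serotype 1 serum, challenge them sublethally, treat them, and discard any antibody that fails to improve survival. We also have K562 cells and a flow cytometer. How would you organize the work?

Get human immune serum before you discard anything. Treatment appears to work partly by outcompeting the enhancing antibodies, and mice and people make different repertoires. A candidate can therefore fail against mouse serum yet protect against human serum. Your neutralization and avidity data will not reliably reveal this, since they track protection mainly within an epitope class.

1. Obtain convalescent sera from several people with a primary infection other than serotype 2. Keep donors separate.
2. Titrate each serum on FcγRIIA-bearing K562 cells to locate peak enhancement.
3. Incubate virus with that dilution for 30–45 minutes. Add each candidate in twofold dilutions from 2,000 ng/mL for a similar period, add cells, and read infection by flow cytometry at 48 hours.
4. Divide the percentage infected with serum plus candidate by the percentage with serum alone. A ratio below about 0.5 at 1,000 ng/mL suggests protection, but this cutoff is too thinly supported to eliminate anything.
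5. Pilot those same sera in mice. Your mouse-serum dose will not carry over.
6. Give serum one day before sublethal challenge and treatment one day after. For each serum, include all ten candidates, a nonbinding Fc-silenced control and a known protective antibody. Add a nonimmune human serum group.
7. Confirm that the nonimmune and positive-control groups survive and that enhanced mice given the nonbinding antibody reach humane endpoints.
8. Eliminate on the human-serum outcomes, ideally from at least two donors. Compare survival with the culture ratios for each serum, and adjust the cutoff if they disagree.

Your mouse serum can then serve as a harsher test for ranking the remaining candidates. The survival evidence for this approach is limited, and human serum may simply be easier to overcome, so watch whether your donors agree. Neither model has been validated against patient outcomes.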